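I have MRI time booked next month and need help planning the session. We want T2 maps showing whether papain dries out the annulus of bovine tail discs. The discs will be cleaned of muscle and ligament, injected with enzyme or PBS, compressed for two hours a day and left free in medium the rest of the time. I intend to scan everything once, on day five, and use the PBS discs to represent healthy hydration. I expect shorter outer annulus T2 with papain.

Your healthy reference will have spent twenty-two hours a day unconfined in medium. In such cultures, control outer annulus can rise above fresh water content while papain-treated annulus remains close to it. A single endpoint scan could therefore suggest drying when the controls have become wetter. Labs have had mixed results here, so check fresh and PBS-cultured discs from roughly five animals by weighing, and plan your numbers from that.

Book a second slot on day 0 for one randomly selected, uninjected, unloaded disc per tail. Keep washing, temperature, orientation and scan settings constant, and image the cultured discs after equal recovery from loading. Outline the nucleus, inner annulus and outer annulus separately. Because T2 also reflects matrix structure, follow each scan by weighing about 50 mg per region and lyophilizing it to constant mass. Percentage water is 100 × (wet − dry)/wet.

Analyze the three groups with tail as a block and adjusted intervals. Show fresh, PBS and papain maps side by side, and reserve "below healthy hydration" for regions with less water than day 0.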